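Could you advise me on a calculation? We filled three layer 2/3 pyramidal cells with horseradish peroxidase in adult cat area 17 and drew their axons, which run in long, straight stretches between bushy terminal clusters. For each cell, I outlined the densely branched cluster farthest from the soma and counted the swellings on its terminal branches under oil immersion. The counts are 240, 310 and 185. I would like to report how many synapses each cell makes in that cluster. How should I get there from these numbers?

You can count one synapse per swelling, which gives about 240, 310 and 185 synapses.

That conversion goes wrong when a count includes the straight segments linking clusters. Only about half of the swellings there form synapses, while the others hold mitochondria without vesicles, so those counts need multiplying by about 0.55. Yours all come from terminal branches within clusters, where almost every bouton is synaptic. Here is how I would proceed.

1. Keep each outline with its drawing, so that readers can see which branches contributed to the count.

2. Record the sizes of the swellings and the smallest thickening you accepted. Use the same threshold for all three cells.

3. Calculate S = N × p, where N is the swelling count and p is the fraction forming synapses. With p close to 1, each estimate equals its count.

4. Report the three values separately and call them approximate. The factor rests on limited material, although your species, age, cell type and label all match it.

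5. If you have access to electron microscopy, choose swellings of all counted sizes from each cell under the light microscope. Follow each completely through serial sections, looking for vesicles and a postsynaptic density. Divide the number that form synapses by the number examined, including any that prove nonsynaptic, and compare the cells before pooling them.

6. Describe the result as the number of synapses in the farthest cluster. It does not give a total for the axon or measure how strongly the cell drives its targets.

Your methods section can simply state that swellings were counted within terminal clusters and that each was taken to represent one synapse.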